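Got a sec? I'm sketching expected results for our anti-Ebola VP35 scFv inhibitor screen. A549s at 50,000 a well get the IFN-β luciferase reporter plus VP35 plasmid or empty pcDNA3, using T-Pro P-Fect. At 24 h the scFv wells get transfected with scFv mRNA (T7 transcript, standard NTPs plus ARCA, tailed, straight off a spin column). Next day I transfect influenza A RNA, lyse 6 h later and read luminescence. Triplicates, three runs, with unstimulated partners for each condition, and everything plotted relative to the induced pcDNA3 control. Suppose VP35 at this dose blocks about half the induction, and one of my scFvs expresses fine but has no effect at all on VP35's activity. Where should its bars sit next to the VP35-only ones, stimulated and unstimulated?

An extra transfection or an inert scFv alone would probably do little, but this mRNA is itself a stimulus. ARCA leaves some transcripts with 5′-triphosphates, T7 makes double-stranded by-products, and a spin column removes neither. A549s sense these through RIG-I and MDA5, and your VP35 only half blocks signalling. Luciferase will accumulate overnight, while secreted interferon primes the influenza RNA response.

So expect the unstimulated bar well above VP35-only, and the stimulated bar probably above too, mimicking rescue, although translational shutdown or toxicity could pull that one down. Deliver the scFvs by plasmid, or use modified, phosphatase-treated, dsRNA-depleted mRNA, and compare against an irrelevant scFv delivered identically.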